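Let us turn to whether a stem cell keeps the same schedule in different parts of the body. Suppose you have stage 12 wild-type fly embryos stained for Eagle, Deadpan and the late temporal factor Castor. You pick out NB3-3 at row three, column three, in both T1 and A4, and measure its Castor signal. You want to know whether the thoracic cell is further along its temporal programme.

That comparison would mistake two different neuroblasts for one. The thorax has five Eagle-positive neuroblasts per hemisegment to the abdomen's four, and the extra one, provisionally NB3-4, occupies the position you chose. So stain again, including Msh and Engrailed. Put aside the two Engrailed-positive Eagle cells, and measure Castor in the remaining one that lacks Msh. That is NB3-3, lying just lateral to Msh-positive NB3-4 in the thorax. The evidence for this arrangement is still slim, so check it by hand in your embryos, with Ems to confirm NB3-3.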